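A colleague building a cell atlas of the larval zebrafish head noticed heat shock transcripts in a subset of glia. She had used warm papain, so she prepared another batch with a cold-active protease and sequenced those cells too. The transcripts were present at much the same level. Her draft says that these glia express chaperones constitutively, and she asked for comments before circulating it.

The comparison cannot support "constitutively." Cold digestion can itself trigger heat shock genes, along with a separate cold response, and anything both digests induce cancels out. How much this hides is poorly established.

She should add 10 mM 4-thiouridine to replicate 30-minute digests in darkness, and label intact larvae equally long before homogenizing their heads. After iodoacetamide treatment, new RNA shows T-to-C substitutions above an unlabeled control. Genes strongly labeled only during digestion implicate the preparation, while those also labeled in intact larvae may just be renewed quickly. Meanwhile, the draft should say "of unresolved origin."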